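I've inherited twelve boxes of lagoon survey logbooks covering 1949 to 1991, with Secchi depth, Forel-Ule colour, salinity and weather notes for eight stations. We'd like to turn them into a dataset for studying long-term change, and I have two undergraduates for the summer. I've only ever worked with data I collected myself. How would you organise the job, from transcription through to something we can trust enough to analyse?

I'd photograph everything first, then spend a week piloting logbooks from different decades to settle the template and pace.

Use one row per station visit, including date, time, observer and image filename. Have both students independently enter values exactly as written, distinguishing blank, illegible and "disc visible on bottom", since that last is only a minimum Secchi depth. Reconcile weekly and convert units by script. If time is short, double-enter a random 10 to 20 percent and finish the longest-running stations first.

Keep a dated list of changes in observers, equipment, station positions and salinity methods, as these can mimic trends. Reserve the last fortnight for plotting each series against that list, flagging oddities without deleting them. Ring any former staff early, because they'll remember changes nobody wrote down.

Crews carrying only the Forel tubes (1 to 11) can create false browning. Before screening outliers, look for years when turbid samples almost never exceed 11 although comparable ones in other years often do, and exclude them from colour trends.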